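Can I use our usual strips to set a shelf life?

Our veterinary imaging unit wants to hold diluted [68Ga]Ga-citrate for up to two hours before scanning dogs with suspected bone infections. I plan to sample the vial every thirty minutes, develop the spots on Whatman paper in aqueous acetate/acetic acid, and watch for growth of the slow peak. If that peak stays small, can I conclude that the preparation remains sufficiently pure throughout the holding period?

Not on that evidence alone. In your system, free gallium can appear both near Rf 0.2 and underneath the citrate near 0.95, so the slow peak may understate any deterioration. This is not seen everywhere, so check by spotting plain generator eluate.

Run your time points on iTLC-SG in acetate buffer, which should put free gallium at about 0.1 and citrate at 0.9. Once eluate shows nothing in the product region, report that region's percentage of total counts, corrected for background and decay. At each time, add an iTLC-SG strip in acid-citrate-dextrose, where activity remaining at the origin indicates colloid.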